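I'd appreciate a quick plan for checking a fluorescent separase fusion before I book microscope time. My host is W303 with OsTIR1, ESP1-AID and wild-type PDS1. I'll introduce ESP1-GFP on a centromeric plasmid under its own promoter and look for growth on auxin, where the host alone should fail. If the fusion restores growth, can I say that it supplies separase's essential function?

Yes, a standard complementation test will do. Rescue becomes tricky when the degron is on securin: in W303 at 25°C, those cells suffer from too much separase activity, so a weaker allele can look better, and you must calibrate with extra wild-type ESP1. Your degron is on separase itself and securin is intact. Auxin removes an essential enzyme, and the plasmid has to replace it.

Transform the host with the fusion, untagged ESP1 in the same backbone, and empty vector. Grow a few independent transformants of each under selection, bring them to the same density, and spot serial ten-fold dilutions on auxin and control plates.

All three should grow on the control plate. On auxin, the vector row should fail and the untagged row should grow. If the fusion grows but lags behind untagged ESP1, record partial complementation. If it keeps pace, state that it supplies the essential function and book the microscope.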